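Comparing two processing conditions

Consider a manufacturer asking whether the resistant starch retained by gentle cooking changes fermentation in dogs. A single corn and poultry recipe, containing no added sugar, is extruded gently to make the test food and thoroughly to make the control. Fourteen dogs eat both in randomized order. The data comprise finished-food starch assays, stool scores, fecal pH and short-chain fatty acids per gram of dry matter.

The standard analysis subtracts each dog's control value from its test value, which misleads when the control itself causes illness. Starch-free foods with around 45% dextrose can induce diarrhea, probably osmotic, raising pH and lowering fatty acids so that the test food appears beneficial.

Here the control is the same recipe cooked more thoroughly, with no sugar load, so the standard analysis is appropriate. Estimate the within-dog differences, allowing for period, and report them as the effect of gentler processing. Because tolerance findings vary among laboratories, check and report stool scores as usual.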